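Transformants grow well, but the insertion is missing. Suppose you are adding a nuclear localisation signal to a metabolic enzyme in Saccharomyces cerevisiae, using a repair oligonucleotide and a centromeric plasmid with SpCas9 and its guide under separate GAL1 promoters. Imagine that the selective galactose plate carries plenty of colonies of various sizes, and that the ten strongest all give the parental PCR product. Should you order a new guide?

The likely fault is the choice of colonies. Recombination between the two GAL1 promoters removes the Cas9 cassette without affecting selection, and the cells concerned form large colonies, possibly because they avoid pausing the cell cycle for DNA repair. Roughly 95% of large colonies are unedited, so ten negatives are unsurprising even with an excellent guide.

Return to the same plate and pick about a dozen small colonies. Patch them on selective medium containing 20 g/L galactose; 1–2 days at 30°C is a suitable incubation. Repeat the PCR across the target site and sequence any positives. With an effective guide, up to 90% will have the insertion.

Do this even if you expect the added signal to have no effect on growth. Small size on the editing plate does not show that an edit is harmful, and clones with benign changes grow normally after the plasmid is lost.

Some guides do yield few or no edits in either size class. Keep the present guide for now, and replace it only if the small colonies also fail.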